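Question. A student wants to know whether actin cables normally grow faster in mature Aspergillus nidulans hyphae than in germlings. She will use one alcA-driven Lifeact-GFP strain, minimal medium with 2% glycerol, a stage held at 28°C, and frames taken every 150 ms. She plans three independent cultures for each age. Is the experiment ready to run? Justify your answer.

Model answer. Both groups are seen through a label that touches the machinery being measured. Such labels can alter function without harming the cell visibly, and comparing two labelled groups will not expose this. For example, macrophages tagged with a modified sugar for a binding assay become activated and more adhesive before meeting any partner. The tag is probably responsible, though how is unknown.

Here the label is Lifeact, and its known effect is to stabilise cables. She would underestimate their speed and could miss a difference between ages. Normal colony size would offer no reassurance.

Although glycerol is the customary choice for moderate alcA expression, it yields enough Lifeact to slow elongation around sixfold. She should grow and image in 2% threonine with 0.01% glucose. The trace of repressor holds expression below the glycerol level, leaving cables visible and largely restoring their movement. Because older cultures may have consumed more glucose, she should check that tip brightness is similar at both ages. Ideally she should also verify the rates with alcA-driven GFP-tropomyosin, for which 2% glycerol is suitable. That must be a separate strain, since Lifeact in the same cell would slow the cables seen with either marker.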